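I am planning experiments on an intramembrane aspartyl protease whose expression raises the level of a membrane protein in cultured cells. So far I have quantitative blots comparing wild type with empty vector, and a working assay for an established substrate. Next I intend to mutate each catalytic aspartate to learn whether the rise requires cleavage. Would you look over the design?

Add an inactive mutant that retains both aspartates, and measure binding alongside activity. The aspartates can also secure an uncut partner against degradation, so your two mutants could agree and still wrongly implicate cleavage.

Screen PAL-motif substitutions for one that is properly expressed and localized but leaves your established substrate uncut. Run it beside vector, wild type, both aspartate mutants and a cleavage-competent variant changed near an aspartate, assaying activity for each. Express normalized target abundance as R = (mutant − vector)/(wild type − vector), with replicate uncertainty. Compare co-immunoprecipitation per unit of recovered target, including a related protease from the same compartment.

An R near one for any inactive construct means cleavage is dispensable. Protective binding is favored when the PAL variant works and the aspartate variants neither work nor bind. Proteolysis is favored when all bind but none works. If none binds or works, you cannot decide. This approach rests on a single protein pair, so validate your own mutants, then check mRNA, turnover and endogenous protein.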